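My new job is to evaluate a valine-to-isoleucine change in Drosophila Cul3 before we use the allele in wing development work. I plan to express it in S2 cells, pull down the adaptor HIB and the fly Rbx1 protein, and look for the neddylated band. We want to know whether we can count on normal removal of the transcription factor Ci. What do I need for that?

A quick "neutral" would mistake assembly for degradation. Human CUL3 E358Q, also conservative, assembles and gets neddylated in cultured cells yet fails to lower EWS–FLI1. Whether flies have such variants is open, so I'll measure Ci.

Its abundance matters most. I'll compare matched, nonsaturating doses of both cullins against empty vector, omitting proteasome inhibitor and requiring a clear drop with wild type. HIB–Ci binding at equal Ci input comes second, with ligase knockdown in carrier cells as backup. If Ci consistently stays higher with the variant, I won't approve the allele.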